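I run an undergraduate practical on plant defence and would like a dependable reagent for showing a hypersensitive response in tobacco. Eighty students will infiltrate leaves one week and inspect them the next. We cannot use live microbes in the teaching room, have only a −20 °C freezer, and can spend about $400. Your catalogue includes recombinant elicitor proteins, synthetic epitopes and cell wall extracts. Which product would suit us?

I'd choose a recombinant elicitor protein, ideally the elicitin cryptogein (also called β-cryptogein). It reliably causes hypersensitive cell death in Nicotiana tabacum at nanomolar concentrations and is a small, stable protein that stores well at −20 °C. Tissue collapses within one or two days, leaving a dry patch that is still obvious a week later.

The elicitin INF1 is a good alternative, particularly if your plants are N. benthamiana. Harpin also works in tobacco, but needs considerably more protein. I'd avoid synthetic epitopes such as flg22 and cell wall extracts, since these generally activate defences without dependable visible lesions.

Plan on 100 nM cryptogein, which is about 1 µg/ml. Each patch takes roughly 100 µl, but allow 1 ml per student for practice and spills. That makes 100 µg enough for the class and a small pilot. Confirm the current price and availability of that amount, including shipping, against your $400. If it is too expensive, working in pairs halves the requirement.

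Reconstitute according to the data sheet, freeze in single-use aliquots, and avoid a frost-free freezer if you can. Dilute on the day in low-binding tubes, because dilute protein sticks to plastic. Two or three weeks beforehand, test 10, 50 and 100 nM on your own cultivar under classroom conditions, and use the lowest dose that gives complete collapse every time.

Use well-watered plants about six to eight weeks old, kept in good light at 20 to 25 °C. Twenty plants with two good expanded leaves each will serve forty pairs. Have students wear eye protection and infiltrate the underside with a needleless 1 ml syringe, putting elicitor on one side of the midrib and buffer on the other. A tiny nick with a pipette tip makes this much easier for beginners. Ask them to outline each wet patch with a marker straight away, as it soon disappears.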